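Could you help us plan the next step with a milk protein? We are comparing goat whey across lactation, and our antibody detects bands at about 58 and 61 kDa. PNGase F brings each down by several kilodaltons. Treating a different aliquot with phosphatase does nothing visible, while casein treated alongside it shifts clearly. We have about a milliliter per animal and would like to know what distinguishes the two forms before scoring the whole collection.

A band separation caused by phosphate can be insensitive to phosphatase until the protein's N-glycans have been removed. Your protein evidently has N-glycans, so the two digests leave phosphorylation open. Casein shows that the enzyme was active, but it cannot show whether phosphate on your protein was reachable, or whether losing it would visibly move the glycosylated form. I would proceed as follows.

1. Choose one whey sample with both bands clearly visible. Exchange it into a phosphate-free digestion buffer containing protease inhibitors, and keep phosphatase inhibitors out.
2. Heat it with SDS and reducing agent, cool it, and add excess nonionic detergent.
3. Make four equal portions. A receives no enzyme, B phosphatase, C PNGase F, and D both. Complete the PNGase F incubation before adding phosphatase and its required metal ions. Carry all four through identical buffers and incubations.
4. Blot them together, choosing a gel that spreads out the region below 58 kDa.
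5. Compare C with D, because this is the result that matters most. Two bands in C and one in D point to phosphorylation, as would merging in B. A single band in C would implicate N-glycans. Two bands in a fully digested D favor cleavage, O-glycans, or another translation start, without excluding phosphate that resists removal. Judge any additional doublet independently.
6. If the bands merge, check that the product is about as intense as the pair combined, since milk proteases could destroy one form. Repeat D with phosphatase inhibitors, which should preserve the pair. Then seek confirmation by mass spectrometry.

This behavior has little documentation, and I cannot say how often it affects whey proteins. Four lanes will test it in yours, so hold off on labeling the forms until you have seen them.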